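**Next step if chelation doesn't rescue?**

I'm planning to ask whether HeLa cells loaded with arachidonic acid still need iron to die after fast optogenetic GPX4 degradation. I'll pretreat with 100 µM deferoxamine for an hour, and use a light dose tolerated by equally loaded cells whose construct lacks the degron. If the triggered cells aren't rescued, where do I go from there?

**Best answer**

Most people would suspect phototoxicity, but your degron-free cells cover that. I'd ask whether the inhibitor gets where it's needed, because an obstructed agent gives the same blank as a missing target. In magnetic resonance of fungal walls, a signal-boosting radical can do nothing however long the sample soaks, probably because it can't get among the packed polymers.

Your obstacle is probably the plasma membrane, which deferoxamine crosses badly. You might end up claiming that lipid loading bypasses iron when it doesn't.

Even four to eight hours of deferoxamine can leave triggered cells unprotected while stopping spread. Not every lab sees this, so test it beside 100 µM 2,2′-bipyridyl, which does cross membranes. Start about 45 minutes before illumination, leave it on, and check toxicity without light. Count triggered cells apart from neighbors. Their rescue by bipyridyl would support iron dependence despite deferoxamine's failure.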